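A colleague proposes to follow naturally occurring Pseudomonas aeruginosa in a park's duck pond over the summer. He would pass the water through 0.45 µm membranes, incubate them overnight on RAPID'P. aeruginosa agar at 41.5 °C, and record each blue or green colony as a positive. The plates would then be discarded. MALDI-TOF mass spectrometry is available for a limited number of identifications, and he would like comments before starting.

He should begin by streaking 30–40 candidate colonies, brown ones included, on both RAPID'P. aeruginosa agar and a non-selective agar such as LB. The selective plates should carry at most eight streaks each and spend 21 ± 3 hours at 41.5 ± 1 °C. Using the LB growth, he should then identify all that fail on the selective agar and some that succeed.

The concern comes from treated wastewater effluent. There, about a quarter of blue, green or brown membrane colonies fail this transfer, and almost all the failures are other organisms. Most true colonies in effluent are also brown-tinged. Those proportions cannot be assumed for a naturally contaminated pond, but a similar pattern would have him recording the wrong bacteria while overlooking the right ones.

If the failures prove to be other organisms and most survivors are P. aeruginosa, he should restreak all summer and count only what regrows. With any other outcome, including almost no failures, he should omit the screen and identify colonies from non-selective agar.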